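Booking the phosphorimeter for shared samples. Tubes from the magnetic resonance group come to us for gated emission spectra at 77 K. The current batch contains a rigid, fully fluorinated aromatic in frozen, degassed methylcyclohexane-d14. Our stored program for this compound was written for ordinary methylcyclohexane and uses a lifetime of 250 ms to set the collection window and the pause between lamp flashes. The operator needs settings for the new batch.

The solvent is now deuterated, and this triplet decays at only 4 s⁻¹. Losing about 1 s⁻¹ of solvent-assisted decay would matter, even for a hydrogen-free emitter.

1. Plan for 350 ms, because the lifetime may grow by roughly a third and outlast the stored window.
2. Collect for at least 1.75 s before flashing again, so that five expected lifetimes pass.
3. Fit the decay and reset both timings, because the estimate rests on thin evidence.
4. Record the solvent's isotopic composition, since the lifetime belongs to emitter and glass together.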